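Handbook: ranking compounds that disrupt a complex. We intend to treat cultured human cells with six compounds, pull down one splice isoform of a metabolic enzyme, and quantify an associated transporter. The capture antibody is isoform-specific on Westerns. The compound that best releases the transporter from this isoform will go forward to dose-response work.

The transporter band comes from everything the antibody captures, which may include the sister isoform. One blot-specific PKM2 antibody recovers PKM1 and partner proteins from HeLa CHAPS lysate with no PKM2 present. Check our antibody before dosing, since similar behavior could rank compounds against the wrong complex.

1. Lyse untreated wild-type cells and cells lacking only the target isoform. The knockout shows what comes down without the target.
2. Run antibody and matched IgG pulldowns from both together. IgG measures general sticking but cannot expose sister capture.
3. Probe inputs and eluates for target, sister and transporter. A sister too scarce to see in lysate can appear after enrichment.
4. Compare the sister between inputs, because a rise in the knockout may exaggerate cross-capture.
5. Hold the screen if transporter persists above IgG in the knockout. The isoform is unresolved, so try another antibody validated by knockout IP.
6. Start ranking compounds once the transporter is absent from the knockout eluate and present in its input, since its recovery then depends on the target.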